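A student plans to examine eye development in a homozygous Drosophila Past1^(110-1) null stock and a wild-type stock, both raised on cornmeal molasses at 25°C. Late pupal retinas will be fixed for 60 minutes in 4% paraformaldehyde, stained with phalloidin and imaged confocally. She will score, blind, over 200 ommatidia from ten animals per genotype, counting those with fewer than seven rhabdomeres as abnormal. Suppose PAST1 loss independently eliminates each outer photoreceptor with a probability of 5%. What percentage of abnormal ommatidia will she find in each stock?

The calculation starts from what a normal ommatidium shows. It contains eight photoreceptors, but R7 sits above R8, so a typical optical cross-section reveals seven rhabdomeres: six outer and one central. Losing any outer cell therefore brings the count below seven. The probability of retaining all six is 0.95 to the sixth power, or about 0.735, leaving 26.5% with at least one missing.

One possible complication is that an oblique or poorly placed section could miss a rhabdomere and create a false abnormality. However, late pupal rhabdomeres stain strongly with phalloidin, their trapezoidal arrangement is distinctive, and doubtful cases can be followed through the confocal stack. Such errors should be rare and would show up in the wild type.

Another is that the mutant stock could carry unrelated mutations affecting the eye. To raise the result even to 35%, these would have to disrupt roughly one in nine otherwise normal ommatidia. That would be a substantial second eye phenotype, and nothing given suggests one. A rescue or a test over a deficiency would strengthen attribution to Past1, but the possibility does not justify changing this prediction.

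She should therefore find about 26% abnormal ommatidia in the Past1 null stock and close to 0% in the wild type. Among 200 mutant ommatidia, that means about 53 abnormal ones, with a sampling standard error of roughly three percentage points. Most of these, about 23% of all ommatidia, will have six rhabdomeres, while about 3% of the total will have five or fewer.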